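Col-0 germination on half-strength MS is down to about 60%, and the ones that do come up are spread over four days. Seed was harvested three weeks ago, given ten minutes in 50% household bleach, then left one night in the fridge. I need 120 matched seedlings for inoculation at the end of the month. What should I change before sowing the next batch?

Your seed is probably still partly dormant, and one cold night isn't enough.

1. Stratify imbibed seed for four days at 4°C in the dark.
2. Use a lot that's a few months old if available. Otherwise, keep yours dry at room temperature to after-ripen.
3. Ease off to five minutes in 20 to 30% bleach, then rinse five times, in case you're damaging the seed.
4. Sow about 300, grow at 22°C under long days, and pick 120 from those that germinate on the same day.

Start now, allowing about 11 days for week-old seedlings. Include a backup plate with 10 µM GA3, which should rescue dormant seed but not bleach-killed seed. It can alter growth, so transfer those seedlings at germination and don't mix them with untreated ones.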